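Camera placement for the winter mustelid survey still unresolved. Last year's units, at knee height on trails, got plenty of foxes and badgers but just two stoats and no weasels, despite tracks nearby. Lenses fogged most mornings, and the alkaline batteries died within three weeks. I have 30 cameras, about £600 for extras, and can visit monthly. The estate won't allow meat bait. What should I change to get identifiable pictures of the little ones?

I'd put the cameras inside Mostela boxes, which exploit a small mustelid's urge to investigate tunnels and need no bait. Your trail units probably miss animals that are small, fast and sticking to cover.

Build plywood boxes roughly 60 by 30 by 20 cm, with an 8 cm drainpipe running through one end, its side cut away to face the camera. Add a +2 dioptre lens for close focus, dim the flash with translucent tape, and fix a ruler behind the pipe. Use high sensitivity and short videos to catch the stoat's black tail tip.

Allow about £300 for 15 boxes, £250 for lithium AAs and £50 for lenses and silica gel. Lithiums should comfortably last between visits, but supply the boxes first if money runs short. Shelter should reduce fogging, especially if you raise the boxes slightly, ventilate them and replace the desiccant inside the cameras monthly.

Set them along walls, hedge bottoms and ditches where you saw tracks, pegged down against badgers. Stoats can be reluctant to enter, so mount the remaining cameras 15 to 20 cm high under small hoods, facing wall gaps about 1.5 m away.

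Test one box for focus and glare before building the rest, and use large cards, because mice and voles will fill them.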